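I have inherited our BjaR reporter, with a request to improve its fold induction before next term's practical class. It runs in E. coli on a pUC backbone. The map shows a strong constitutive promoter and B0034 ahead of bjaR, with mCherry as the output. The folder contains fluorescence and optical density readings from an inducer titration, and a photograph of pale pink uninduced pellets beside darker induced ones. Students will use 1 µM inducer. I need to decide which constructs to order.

What stands out is that bjaR has a strong promoter, a strong ribosome-binding site (RBS) and a high copy number all at once. The cells probably contain far more activator than they need, enough to turn on mCherry without ligand. That surplus may also hold down induced output, perhaps by taking resources from reporter synthesis. A cautious move to a medium RBS could leave me still in excess.

First I will knock out bjaR. If the uninduced signal disappears, the activator is responsible. If it stays, I need to work on the reporter promoter or readthrough instead.

Assuming it disappears, my lead design is bjaR behind B0033, nominally 1% of B0034. I will also order a still weaker version with an inefficient non-canonical start codon, and keep the original for comparison. The strong mCherry RBS stays in all three. I expect much less leak, and induced cells could well be a few times brighter.

Then I will run full titrations and fit background-corrected fluorescence per optical density to S = b + (a − b)c^h/(EC50^h + c^h). Here c is inducer concentration, b is baseline, a is the plateau, h is the Hill coefficient and EC50 is the half-maximal concentration. I want to see a and b separately, since they may move in opposite directions.

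The winner will have the highest S(1 µM)/b. EC50 will probably rise, but I can afford that. Reaching 95% of the response takes c ≥ EC50 × 19^(1/h), so with h near 1, I can accept about 50 nM. I will stop weakening when that margin runs out or the ratio stops improving. If anyone later needs trace detection, the S107R substitution can recover sensitivity.

Finally, I must check that b is distinguishable from the autofluorescence of reporter-free cells, or the ratio could be inflated. RBS strengths are nominal and the support comes from one strain, so my own curves will decide.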